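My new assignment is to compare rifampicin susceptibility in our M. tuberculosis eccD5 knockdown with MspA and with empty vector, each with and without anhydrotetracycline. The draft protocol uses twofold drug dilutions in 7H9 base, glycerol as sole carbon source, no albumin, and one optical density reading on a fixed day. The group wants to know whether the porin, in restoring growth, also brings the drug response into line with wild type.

An inhibitory concentration is measured against drug-free growth, so I need that baseline right first. In the proposed medium, our porin strain has a prolonged lag even without repression. The zinc in ordinary 7H9 inhibits it, and so does the copper, each by itself. Iron does not. On a fixed reading day I could mistake a late culture for a drug-sensitive one, and normalizing to untreated wells would not remove any interaction between metals and drug.

Wild type with MspA would falsely reassure me, because it grows normally there. Copper is the metal I would instinctively remove, but the remaining zinc would probably keep the problem going.

So this is my order of work.

First, I will mix the base myself, leaving out ZnSO4·7H2O and CuSO4·5H2O, normally 1 mg/L each, and ferric ammonium citrate, normally 40 mg/L. It gets 0.5% glycerol and 0.01% tyloxapol, with no sodium citrate or albumin-dextrose.

Second, I will confirm rescue without rifampicin, matching inocula and selection antibiotics. The porin strain should roughly track wild type with or without 100 ng/mL anhydrotetracycline, while the repressed empty-vector strain stays inhibited.

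Third, I will choose the reading day from those curves, since even wild type is slower and reaches a lower density in this recipe. If the signal is too small, I will try putting the 40 mg/L ferric ammonium citrate back. I know it is tolerated, but will have to see whether it helps.

Fourth, I will run the dilutions and express each blank-corrected reading as a fraction of the drug-free reading for the same strain and repression state. If the repressed empty-vector strain barely grows, I will report its susceptibility as not measurable.

I am rewriting the protocol so that every arm, including wild type, uses the base with no zinc or copper added.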